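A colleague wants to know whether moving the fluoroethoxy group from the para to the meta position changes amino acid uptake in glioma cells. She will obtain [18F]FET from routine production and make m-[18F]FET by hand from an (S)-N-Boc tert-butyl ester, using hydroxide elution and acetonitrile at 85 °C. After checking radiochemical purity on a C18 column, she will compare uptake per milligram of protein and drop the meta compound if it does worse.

This comparison would confound ring position with stereochemistry. Routine [18F]FET from the commercial trityl precursor is essentially one enantiomer, whereas her Boc route should lose about 20 points of enantiomeric excess (ee). A C18 column will not reveal that loss. Because amino acid transporters can distinguish enantiomers, lower uptake could reflect the R form in her preparation.

Her best bet is an N-trityl tert-butyl precursor for the meta compound too. It still needs checking, since the para precursor's advantage may partly come from its ring substitution, source or labeling procedure.

If she must use the Boc material, she should trap the fluoride on a water-rinsed carbonate QMA cartridge, wash with anhydrous methanol, and elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol. That roughly halves the loss but still leaves a mixture.

With either route, she should confirm that a racemic standard resolves by chiral HPLC, then calculate ee = 100 × (S − R)/(S + R) for precursor and product. She should judge the meta compound only once both tracers have comparably high ee.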